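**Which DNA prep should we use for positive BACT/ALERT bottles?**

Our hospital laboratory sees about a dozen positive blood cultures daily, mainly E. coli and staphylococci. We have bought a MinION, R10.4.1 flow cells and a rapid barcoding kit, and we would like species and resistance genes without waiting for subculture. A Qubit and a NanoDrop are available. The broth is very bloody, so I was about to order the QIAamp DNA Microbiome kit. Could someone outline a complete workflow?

**Best answer:** Order the QIAamp BiOstic Bacteremia kit instead, and skip host depletion. That choice matters more than anything else here.

Despite its colour, flagged broth usually contains mostly microbial DNA. If h is the human fraction of bases, perfect depletion multiplies microbial yield by 1/(1−h). With h a little over a third, you gain about 1.6-fold at best. In exchange, you risk impure DNA that rapidly kills pores, and beads may not rescue it.

1. Withdraw 1–1.5 mL of broth within about a day of flagging.
2. Follow the standard BiOstic protocol, including its own pelleting, bead beating and inhibitor removal. Do not precede it with a differential spin, selective lysis or washes.
3. Quantify on the Qubit and read both NanoDrop ratios. A normal A260/280 alone can hide an unusable extract.
4. If A260/230 is under 2.2 or A260/280 is under 1.8, clean with 1.8× AMPure XP beads and measure again. Exclude anything that still fails, since every sample shares the same pores.
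5. Use 200 ng per barcode and about 12 samples per flow cell.
6. Filter human reads computationally. Leave adaptive sampling off, because its small early benefit reverses within hours.

Species are usually identifiable within an hour of sequencing. For resistance genes, continue until the organism's bases divided by its genome size reaches 25. Allow around 7–8 hours for staphylococci and 15–20 for E. coli, and keep doing phenotypic susceptibility tests.

The evidence is narrow, and the purity cutoffs are empirical. It is clearer that depletion is unnecessary than that it is harmful, and saponin methods may behave differently. Start with a few bottles and negative controls, watch pore survival, measure h and check identifications against routine culture. If human DNA really limits coverage, test depletion on split samples using separate flow cells, and compare microbial bases per hour.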